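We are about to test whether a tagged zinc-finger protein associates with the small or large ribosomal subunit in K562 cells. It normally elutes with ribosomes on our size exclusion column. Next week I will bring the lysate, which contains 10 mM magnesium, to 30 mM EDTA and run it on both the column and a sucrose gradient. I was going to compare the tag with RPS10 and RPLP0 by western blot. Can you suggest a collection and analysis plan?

Use 18S and 28S rRNA as your references, and collect from the gradient's very top and through the column's late fractions. Your EDTA treatment is likely to take nearly all RPS10 off the small subunit and part of RPLP0 off the large one. A tag that matches RPS10 could therefore be nowhere near a subunit.

Run untreated lysate alongside, and split each fraction for RNA and protein. Place the subunits in every run using rRNA and absorbance, since unfolding makes them elute a little earlier and sediment more slowly. Make sure that polysomes and 80S particles disappear without rRNA breakdown.

Then blot each complete series with input, checking that the bands are full length. To estimate release, scale signals to whole fractions and divide the light signal lacking the corresponding rRNA by the total.

Tracking one rRNA supports binding to that subunit, whereas release leaves binding unresolved. The expectation for RPS10 rests on limited qualitative evidence, so check its position against 18S in your K562 runs.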